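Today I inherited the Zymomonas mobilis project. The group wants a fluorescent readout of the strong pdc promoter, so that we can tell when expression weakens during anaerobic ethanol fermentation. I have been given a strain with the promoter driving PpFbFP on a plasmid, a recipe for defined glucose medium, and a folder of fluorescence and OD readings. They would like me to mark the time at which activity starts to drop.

My first impulse is to mark where fluorescence/OD turns down, but I could end up timing the reporter's failure. In E. coli, strongly expressed PpFbFP and EcFbFP can fade in minimal medium with the promoter still steady. Some of that is degradation, and some might be new protein left without flavin. The evidence comes from a single strain over about a doubling, so I can't assume either way for Zymomonas.

What I need most is an independent reporter. I'll make iLOV my working candidate and put YFP behind the same promoter, on the same plasmid, in the same host. Good properties in a purified protein won't settle this, and neither will adding a degradation tag.

YFP needs oxygen, so the comparison has to be aerobic, in our glucose medium. Zymomonas tolerates air, though its physiology changes. With no inducer to titrate, I'll add a weaker promoter pair to vary expression.

I'll read the flavin proteins with 450 nm excitation and 495 nm emission. Because iLOV is dim, I must subtract the fluorescence/OD of empty-vector cells to get my corrected ratio, c. For each culture I'll find the straight stretch of ln(OD), take its slope μ, and fit the slope s of ln(c) over those same times. A lower μ than YFP's would suggest burden, but a reporter can drift in cells that grow well.

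Then c(μ + s) gives me net fluorescence production per biomass. If s is about zero, I have steady state. Around −μ, nothing is being added on balance, and below that, signal is disappearing faster than growth dilutes it.

I'll believe a downturn only if YFP shows it too. If they disagree, I'll run Westerns on equal biomass at three exponential-phase times. Weakening bands would suggest degradation or less synthesis, and steady bands with fading light would suggest poor flavin loading. Either way, I'd change reporter or conditions.

Finally, I'll compare iLOV with mRNA in anaerobic cultures. Only then will I give the group a time.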